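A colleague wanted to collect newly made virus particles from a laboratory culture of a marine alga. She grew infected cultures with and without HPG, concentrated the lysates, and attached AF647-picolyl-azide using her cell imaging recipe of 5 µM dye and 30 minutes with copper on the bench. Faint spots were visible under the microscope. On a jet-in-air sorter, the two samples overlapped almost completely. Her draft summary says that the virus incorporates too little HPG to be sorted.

That conclusion is premature. A camera can gather light from a stationary virion, whereas a sorter gets only microseconds. Her recipe may have combined incomplete labeling with nonspecific dye binding, hiding real incorporation.

She should repeat it with 0.1 µM dye for six hours under argon. First she should wash both lysate concentrates three times on 100 kDa filters with 0.02 µm-filtered PBS. Using argon-sparged stocks, she should freshly assemble 250 µL reactions with the dilute dye, CuSO₄ (0.5 mM), THPTA (2.5 mM), aminoguanidine (25 mM) and sodium ascorbate (25 mM). Nearly full, closed tubes kept dark at room temperature help the catalyst last. After another wash and SYBR Gold staining, samples should wait at 4 °C for no more than 12 hours.

Brighter particles and a cleaner background are plausible, though unproven for this virus. Running 30-minute and six-hour versions, each with its no-HPG partner and identical sorter settings, will show whether separation improves. If she wants to culture the sorted particles, infectivity needs its own test.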